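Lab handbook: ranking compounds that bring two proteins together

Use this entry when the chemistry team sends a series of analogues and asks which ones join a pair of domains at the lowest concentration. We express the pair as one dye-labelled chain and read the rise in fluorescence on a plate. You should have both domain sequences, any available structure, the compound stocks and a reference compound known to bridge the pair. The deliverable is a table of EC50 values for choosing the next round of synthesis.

1. **Place a single dye at the N-terminus, with the more tryptophan-rich domain next.** Count tryptophans and check their accessibility if you have a structure. They quench by contact, so an arbitrary order can leave too little signal to distinguish compounds.

2. **Leave the linker unlabelled.** A second dye helps some antibody sensors, but here it can lower the response, possibly through mutual quenching that binding does not relieve. Reconsider only if binding forces the dyes apart.

3. **Assemble and purify the chain.** Put one amber codon in a short N-terminal tag, followed by about eight flexible residues, and join the domains with about fifteen. Try ATTO520 first. Purify through a C-terminal tag, which truncated products lack.

4. **Test the reference compound.** Measure fluorescence without ligand (F0) and at saturation (Fsat), with a solvent control. Start with 0.5 nM sensor in PBS containing 0.05% Tween 20 and 1% BSA at 25 °C, and wait for a steady reading. Even a good sensor may brighten by only about half.

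5. **Find out how much quenching is released.** Read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling, which must never be reported as the response. The released fraction is (Fsat − F0)/(Fden − F0).

6. **Fix a weak sensor before screening.** A ceiling near one calls for another dye or position. A high ceiling with little release calls for improving release, because more quenchers will not solve it. These layout rules come from one domain pair in buffer, so compare both orders and several dyes when possible.

7. **Titrate each analogue in replicate.** Subtract compound-only blanks, fit a four-parameter logistic curve, and report EC50 with its confidence interval. Rank only curves that saturate, since a missing plateau leaves the midpoint uncertain.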